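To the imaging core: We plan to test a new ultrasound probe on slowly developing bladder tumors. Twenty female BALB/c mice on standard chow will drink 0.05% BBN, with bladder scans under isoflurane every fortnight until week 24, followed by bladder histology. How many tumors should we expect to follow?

From the core: Your scan window is set by the carcinogen's reputation, although the whole animal is exposed. Where and when tumors arise can change with strain and sex, and disease outside the window then passes for drug toxicity.

Here you would record mostly tumor-free bladders in mice that have cancer. For unknown reasons, roughly 85–90% of evaluable BALB/c females develop carcinoma of the renal pelvis or ureter by weeks 17–20. Expect only three or four bladder cancers at best, and deaths before week 20, most likely from invasive upper tract tumors.

These rates rest on limited evidence, and diet can shift the site, so pilot with your own chow. Book kidney scans too, track weight from the first month, and finish near week 17. Section both renal pelves and entire ureters along with every bladder. If the probe specifically needs bladder tumors, order C57BL/6 males.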